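Cell biologists tend to assume that anything released by cells will cross a porous insert to a neighbouring culture. Yet lipid transfer can go undetected this way while unfiltered donor medium delivers it, possibly because the carriers are too large for the pores.

Vaccine testers likewise expect a bacterial bath to infect unprotected kingfish. Intact skin probably hinders entry, and too few controls may fall ill for protection to be measurable. In each design, the amount applied may say little about the amount arriving.

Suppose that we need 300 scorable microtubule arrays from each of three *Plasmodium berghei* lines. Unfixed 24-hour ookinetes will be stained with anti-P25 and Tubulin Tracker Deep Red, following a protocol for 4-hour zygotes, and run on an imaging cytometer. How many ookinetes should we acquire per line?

The calculation depends on delivery across a boundary that the borrowed protocol never faced. The ookinete's surface stands where the insert or skin did, and labelled cells, like infected controls, are what make comparison possible. Although zygotes admit this dye, intact ookinetes can exclude it almost entirely. Even a long acquisition might then yield hardly any arrays and suggest that every line lacks them.

Set the number after a pilot, since not all laboratories find the same thing. Stain wild-type ookinetes at 1:2000 for 45 minutes, with and without a preceding 2 minutes in 250 µg/mL lysophosphatidylcholine and a wash. Gate on P25 and shape alone, and measure the fraction labelled, which will be incomplete even after treatment. Use the better preparation for all lines, and divide 300 by each line's labelled fraction. If that were one fifth, you would need at least 1,500 ookinetes.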